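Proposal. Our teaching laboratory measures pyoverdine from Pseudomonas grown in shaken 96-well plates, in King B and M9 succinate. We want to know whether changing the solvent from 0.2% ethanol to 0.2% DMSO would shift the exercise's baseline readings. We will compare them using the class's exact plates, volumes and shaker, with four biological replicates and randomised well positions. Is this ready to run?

Review. Edge evaporation is the usual objection, but randomising positions keeps it from systematically favouring either solvent. I also considered that your two comparisons share a format, since a common constraint can yield matching negatives that fail elsewhere. Wells can hide changes in pyoverdine production, probably through oxygen limitation, and a general claim of no effect would require retesting in tenth-filled flasks.

That masking may well occur here, but it misleads only when the conclusion travels beyond the plate. You are asking about readings in these very plates, and an effect that they suppress during your test will also be suppressed in class.

Go ahead without flasks. Calculate the DMSO-to-ethanol ratio for each medium and, if its confidence interval excludes a shift that matters, record that the substitution leaves this microplate exercise's baseline substantially unchanged.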